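A hasty reader of a blood analyser's report might conclude that isolating white cells had enriched the monocytes. But some analysers recognise neutrophils by an enzyme, myeloperoxidase, which these cells release during even gentle handling. The depleted neutrophils stain weakly and are filed as monocytes.

Tumour immunologists face a related shortfall. After vaccination against a self antigen, probes that bind T cell receptors can find fewer specific cells in tumours than a cytokine test does, probably because the impaired cells have too few or too weak receptors. Both counts depend on a trait that varies with the cell's condition.

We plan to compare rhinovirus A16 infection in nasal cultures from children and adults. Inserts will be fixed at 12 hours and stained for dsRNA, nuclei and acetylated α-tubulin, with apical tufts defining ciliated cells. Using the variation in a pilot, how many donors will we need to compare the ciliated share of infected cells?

That calculation inherits a classification made on injured cells. When injury removes a defining trait, its former owners swell another category, and replication only makes the wrong estimate more precise. Here the tuft corresponds to the enzyme or receptor, and "non-ciliated" to the monocyte bin. The ciliated share could come out low, and unequal damage could masquerade as an age difference in the cells targeted.

With rhinovirus C, ciliated cells can lose their apical tubulin by 12 hours while keeping the lineage protein FOXJ1. Findings vary among laboratories, and for A16 this is only a suspicion. So add FOXJ1 and donor-matched mocks to the pilot. An excess of tuftless FOXJ1-positive cells among infected cells would suggest damage, whereas many tufted infected cells lacking FOXJ1 would cast doubt on FOXJ1 itself. If it holds steady, assign identity by FOXJ1, report cilia separately, and calculate donor numbers from the FOXJ1-based fractions.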